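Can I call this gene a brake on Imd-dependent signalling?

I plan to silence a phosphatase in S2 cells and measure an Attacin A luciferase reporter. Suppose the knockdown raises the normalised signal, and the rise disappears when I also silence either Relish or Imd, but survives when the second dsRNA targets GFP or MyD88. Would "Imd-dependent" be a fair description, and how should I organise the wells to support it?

Yes, that would be the right reading.

The time to worry is when a pathway assignment rests on Relish alone. In one S2 stock, and possibly others, Relish dsRNA reduces a Toll readout, Spätzle-induced Drosomycin luciferase, although Imd dsRNA leaves it intact. Laboratories disagree on this, so anyone running that Toll assay should test Relish in their own cells, and meanwhile use Imd as the negative control and MyD88 as the blocking control.

In your scenario, however, silencing Imd itself removes the rise. That is direct evidence for the dependence you want to claim. Set the experiment up as usual:

1. Give every well the Attacin A reporter and a normaliser plasmid, and run each condition in triplicate.
2. Pair the phosphatase dsRNA with GFP, Imd, Relish or MyD88 dsRNA. Keep both the phosphatase dose and the total dose constant, so that dilution cannot pass for suppression.
3. Include the same four partners with GFP dsRNA in place of the phosphatase dsRNA, to give each its own baseline.
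4. In parallel wells, stimulate for 4 h with heat-killed E. coli and confirm that the Imd and Relish dsRNAs suppress Attacin A induction. If you also want to report that MyD88 is dispensable, show that its dsRNA blocks a Spätzle-induced Drosomycin reporter.
5. Divide each reporter reading by its normaliser, then compare the rise over baseline for each partner with the rise for GFP.

Co-silencing identifies the adaptor that the signal needs. It does not locate the phosphatase within the pathway, so word the claim in terms of dependence. If you get the pattern you describe, go ahead and write that silencing the phosphatase causes an Imd-dependent rise in Attacin A reporter activity.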